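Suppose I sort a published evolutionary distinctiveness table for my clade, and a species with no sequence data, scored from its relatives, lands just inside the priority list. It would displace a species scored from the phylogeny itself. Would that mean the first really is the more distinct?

I couldn't conclude that. Scores from an incomplete tree can hold up, as they do in turtles and crocodilians, but imputed ones run high or low depending on the method. Results differ from lab to lab, so I need to check the two kinds separately in my clade. I'll recalculate on dated trees containing every species, summing each ancestral branch's length divided by its number of descendant species, and compare the medians with the old scores. Until that or independent dating decides it, I'll mark the place as unresolved.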